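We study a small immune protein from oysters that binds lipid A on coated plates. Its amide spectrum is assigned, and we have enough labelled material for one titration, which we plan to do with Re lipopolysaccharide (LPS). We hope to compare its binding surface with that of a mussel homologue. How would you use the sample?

Spend it on purified smooth LPS. The O-antigen helps keep lipid A dispersed, whereas poorly soluble Re LPS could make your binder look inactive. Add 0.1 mg/mL in matched, detergent-free buffer, and divide peak intensities by their starting values at each step. While they hold, climb towards 0.8 mg/mL and map the small shifts without expecting saturation. Stop if peaks fade broadly, which suggests micelle binding and gives no site. This advice is borrowed from one bacterial transport system, so check that your shifts form a coherent patch.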